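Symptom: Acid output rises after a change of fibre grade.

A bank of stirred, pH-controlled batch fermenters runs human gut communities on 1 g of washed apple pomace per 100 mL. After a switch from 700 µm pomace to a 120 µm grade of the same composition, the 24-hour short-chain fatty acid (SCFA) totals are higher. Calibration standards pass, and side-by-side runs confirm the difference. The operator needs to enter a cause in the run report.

Likely causes: The finer grade may be easier to digest, may act physically, or both. Non-nutritive solids can raise SCFA modestly, with the largest rise from the smallest particles, even after 24 hours in 5% dissolved glucose. Repeating the pomace runs will not distinguish these causes, because changing grade alters both at once.

Diagnosis:

1. Run both grades at the usual loading in minimal medium with 0.05% glucose, together with a pomace-free vessel.
2. Obtain inert beads near 120 and 700 µm and wash them. Test each at several loads, such as 0, 1, 5 and 25 g per 100 mL, within what the stirrer tolerates.
3. Put the same fermentable carbon in every bead vessel and its particle-free control. Do not omit this, because starved vessels can give a false all-clear. Use 5% glucose, then a concentration that yields roughly as much SCFA as pomace.
4. Seed each condition at 1% with overnight cultures from the same donors, at least five. Hold anaerobically at 37°C for 24 hours, with identical stirring and pH settings.
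5. Measure SCFA and fit SCFA ~ bead size + bead mass + (1 | donor), so that donor differences do not bury a small response.
6. Convert loads to area with 6 × mass / (density × diameter). Compare fine-minus-coarse differences where bead and pomace areas are similar. Never deduct the 25 g bead response directly from the 1 g pomace response.
7. If the beads are glass, check for leached alkali. Follow pH in sterile and inoculated vessels, inspect the dosing logs, and try another material.

Interpretation: A response that strengthens with heavier loads and smaller beads supports recording a physical contribution. Give its share only approximately, as the two solids differ in shape and surface chemistry and the cultures differ in carbon supply. A flat, precisely measured response in fed vessels favours nutrient access.

Limits: Experience differs between laboratories, so confirm the effect on your own rig. Its mechanism is unsettled, and yield matching, area matching and the leaching checks have not been validated.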